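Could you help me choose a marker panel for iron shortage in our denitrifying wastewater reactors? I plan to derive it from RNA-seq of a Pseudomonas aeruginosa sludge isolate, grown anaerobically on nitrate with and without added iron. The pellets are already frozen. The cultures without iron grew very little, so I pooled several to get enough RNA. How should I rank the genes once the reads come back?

First, regrow the starved arm in iron-replete medium with calprotectin, a protein that binds Fe(II). Nitrate-respiring cells given no iron tend to stall with PrrF and pvdS near baseline, so your current pellets could yield a panel for growth arrest. Calprotectin lets cells multiply while strongly inducing both.

1. Prepare medium with 10 mM nitrate, 1 mM calcium, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, and copper and nickel at 0.1 µM each.
2. Start replete-grown cells at OD600 0.05 in oxygen-free, stoppered, acid-washed glass.
3. Since experience elsewhere is mixed, pilot your isolate with 0, 10, and 20 µM calprotectin for roughly 8 hours at 37°C. Take the lowest dose that induces PrrF while viable counts climb.
4. Verify feoB and phuR induction, then sequence that condition against a buffer control.

Only then rank genes by the size and consistency of their change. Calprotectin also withholds zinc, manganese, and nickel, so inspect znuA and mntH2, and confirm that each candidate is specific to iron.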